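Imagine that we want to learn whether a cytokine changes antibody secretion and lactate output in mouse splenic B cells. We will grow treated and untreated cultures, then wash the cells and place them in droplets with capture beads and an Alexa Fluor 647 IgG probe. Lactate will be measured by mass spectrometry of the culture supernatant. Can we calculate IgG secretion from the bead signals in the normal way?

We can. You may remember that this dye fades in many droplets when mouse B cells share them with an enzymatic lactate kit, making IgG unmeasurable in those droplets. But look at where our lactate number comes from. The supernatant goes to a mass spectrometer, so no kit reagents ever meet the probe, and cells without kit give a stable signal. Our droplet run is already kit-free. Convert the bead signals to secretion rates with the usual calibration, and compare the treated and untreated cultures as planned.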